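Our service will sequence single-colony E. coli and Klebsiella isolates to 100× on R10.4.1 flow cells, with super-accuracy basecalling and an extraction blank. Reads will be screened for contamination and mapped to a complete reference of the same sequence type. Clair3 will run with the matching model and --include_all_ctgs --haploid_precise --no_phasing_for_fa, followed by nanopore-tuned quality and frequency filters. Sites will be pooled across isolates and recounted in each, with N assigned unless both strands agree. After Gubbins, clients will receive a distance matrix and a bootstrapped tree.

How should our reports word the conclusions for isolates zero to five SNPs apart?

A report of near-identity rests on finding few differences, so I would first ask whether any step can lose one beyond recovery. Here Clair3 alone nominates the sites. Recounting can correct an isolate when another carrier's SNP was called, but cannot restore a site that was never nominated.

The settings alone would not tell you whether that matters at 100×. Experimental results indicate that Clair3 sometimes treats true bacterial SNPs as heterozygous, which --haploid_precise removes. The evidence is narrow, but your distances risk being too small.

Before issuing reports, pool candidates from a second caller, such as PACU, with Clair3's and recount them in every isolate. Comparing the supported sites will show what was being lost. Avoid admitting heterozygous calls wholesale, since many are false. For pairs still within five SNPs, write: "X differences were detected in the regions compared. The isolates are very closely related, but this does not establish identical genomes or direct transmission."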